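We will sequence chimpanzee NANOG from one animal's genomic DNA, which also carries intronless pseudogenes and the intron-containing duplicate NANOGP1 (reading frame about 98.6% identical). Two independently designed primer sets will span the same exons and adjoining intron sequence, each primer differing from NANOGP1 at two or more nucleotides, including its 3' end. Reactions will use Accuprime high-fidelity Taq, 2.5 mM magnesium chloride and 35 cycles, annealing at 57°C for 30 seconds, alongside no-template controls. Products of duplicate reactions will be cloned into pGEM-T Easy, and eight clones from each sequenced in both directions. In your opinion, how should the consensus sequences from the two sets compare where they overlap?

Both primer sets sample the same animal's DNA, so the comparison turns on whether they copy the same locus. The intronless pseudogenes lack the intronic sequence being targeted, and any product from them would be conspicuously short. NANOGP1 is the serious candidate, particularly because agreement would mislead if both sets made the same mistake.

The two sets share template, enzyme and cycling conditions, but differ in their priming sites. Every primer has at least two mismatches to NANOGP1, including the 3' end, so the duplicate is disadvantaged at both ends of each product. The proofreading component of the enzyme blend can trim a terminal mismatch, and 35 cycles could allow some leakage. To change a consensus, however, NANOGP1 would have to supply around half the clones while competing with an equally abundant, perfectly matched target. That is unlikely for one set, and less likely still for two independent designs. Stray clones would also be recognizable, since 1.4% divergence means about seven linked differences per 500 coding bases, probably with more in the introns.

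Polymerase errors and occasional chimeras arise separately in each reaction and should mostly appear in individual clones. Reading both directions cannot remove them, but a consensus of sixteen clones from duplicate reactions will. True heterozygosity behaves differently: a variant would recur in roughly half the clones from both sets, and chance sampling could tip the two majority calls in opposite directions. Such sites should be few, and should be recorded as polymorphic.

The two consensus sequences should therefore be identical where they overlap, apart from any heterozygous positions, and should represent functional NANOG. Primer-derived bases should be trimmed before comparison. Agreement, together with the expected intron sequence and NANOG bases at the positions that distinguish it from NANOGP1, would be good evidence that the intended gene has been sequenced.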